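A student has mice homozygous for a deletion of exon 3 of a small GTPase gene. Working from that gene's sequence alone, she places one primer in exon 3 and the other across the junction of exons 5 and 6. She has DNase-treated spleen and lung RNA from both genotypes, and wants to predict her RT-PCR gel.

1. Nobody has checked whether these primer sites occur elsewhere. Must the knockout lanes be blank?

No. Retrocopies, spliced mRNAs reinserted as DNA, can retain both sites. If transcribed, they give wild-type-sized bands in true knockouts, as happens with mouse Rap1a.

2. Would clean no-RT controls exclude this?

No. Those controls detect DNA, and this template is RNA.

3. What should she do?

She should first search the genome with the spliced mRNA for intronless copies, then clone any knockout band and match several clones' sequences to the parent or a copy.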